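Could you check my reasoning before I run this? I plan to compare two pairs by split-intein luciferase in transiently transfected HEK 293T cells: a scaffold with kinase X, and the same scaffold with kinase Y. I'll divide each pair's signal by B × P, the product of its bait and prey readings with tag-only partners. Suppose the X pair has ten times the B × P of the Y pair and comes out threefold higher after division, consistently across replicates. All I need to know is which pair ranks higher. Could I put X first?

Yes. Division causes trouble when it pushes a pair with large B × P below its rivals. In these cells, background climbs only about fivefold per tenfold increase in that product, so such pairs are penalized too heavily.

In your example, though, X carries that penalty and still wins. A gentler correction would stretch its lead from threefold to about sixfold, leaving the order intact. You don't need a panel of non-interacting pairs to settle this question. Run both pairs with their tag-only controls, divide as planned, and rank X first if the readings fall as you suppose.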